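**Forecasting a sustained effect**

Seeing mutant and normal mice balance equally long on a turning rod, a hasty reader would declare the mutants unimpaired. Yet earlier sessions can conceal a real deficit, possibly because the animals learn to compensate. More generally, the response to a first encounter may be a poor guide to the response after long acquaintance.

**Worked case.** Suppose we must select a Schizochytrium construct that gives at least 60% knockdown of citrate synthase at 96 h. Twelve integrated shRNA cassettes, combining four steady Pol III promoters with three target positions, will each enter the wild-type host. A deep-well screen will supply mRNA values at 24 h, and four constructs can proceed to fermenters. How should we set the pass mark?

The screen sees cultures early in their exposure, like novice mice, whereas the specification concerns veterans. Cells do not practise, so the comparison merely warns that the effect may shrink. If so, a pass mark of 60% would waste fermenters on constructs that finish below it.

For Schizochytrium, the shrinkage is known: shRNA knockdown diminishes over a fermentation even with steady promoters. One possible explanation is the absence of RNA-dependent RNA polymerase, which amplifies silencing. Introducing it raises 96 h knockdown by roughly 20%, our provisional allowance. Read as a relative gain, this requires 72% early; read as percentage points, it requires 80%. Set the mark near 80%. Because losses vary, follow the finalists at 24, 60 and 96 h, with three independent transformants each, and select on measured 96 h knockdown.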